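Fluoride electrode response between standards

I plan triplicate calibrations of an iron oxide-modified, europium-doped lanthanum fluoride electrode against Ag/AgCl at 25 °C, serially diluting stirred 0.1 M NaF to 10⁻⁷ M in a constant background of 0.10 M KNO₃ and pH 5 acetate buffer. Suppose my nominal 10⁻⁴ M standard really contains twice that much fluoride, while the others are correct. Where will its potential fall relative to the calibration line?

A lanthanum fluoride membrane responds to the logarithm of free fluoride activity. Because fluoride is an anion, the potential against Ag/AgCl falls as concentration rises, ideally by 59.2 mV per decade at 25 °C. Doubling the concentration adds 0.301 of a decade, corresponding to −17.8 mV.

One possible complication is that some fluoride is not free, through protonation or binding to the iron oxide. With a pKa near 3.2, only about 1.5% is HF at pH 5, and that fraction is the same in every buffered standard. The constant background likewise holds the activity coefficient steady in this region. Adsorption would have to remove half the fluoride to hide the error, which is implausible for a small electrode surface in an ordinary volume of stirred solution. If the modification changes the slope, the displacement simply scales with it.

Another concern is whether this standard lies in the linear range. Membrane dissolution, trace contamination and carryover typically flatten the response around 10⁻⁶ M and below. The background would have to approach 10⁻⁴ M to compress this shift substantially, roughly a hundred times higher. The lowest standards should be left out of the straight-line fit if they curve away, but the point in question is comfortably clear of them.

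Plotted at its nominal 10⁻⁴ M, the standard will therefore fall about 18 mV below the line defined by the correct standards, meaning more negative and towards the 10⁻³ M reading. More exactly, the offset is 0.301 times the measured slope, or about 17 mV for a slope of 56 mV per decade. It will recur in all three calibrations if they use that same solution. Including it in the regression would pull the line towards it and shrink the apparent gap, so it is best judged against a fit to the other linear-range standards.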